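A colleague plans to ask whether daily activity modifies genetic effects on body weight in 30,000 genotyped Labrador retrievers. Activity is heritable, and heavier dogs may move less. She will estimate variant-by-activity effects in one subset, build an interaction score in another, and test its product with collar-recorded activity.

Multiplying by recorded activity is standard, but it gives false positives if weight substantially modifies genetic effects on activity, because the product then contains weight. She should derive an additive activity score from the first subset and fit:

weight ~ additive weight score + activity + interaction score + interaction score×activity score + covariates

She should then rescan and test with the traits swapped, correcting for both tests. One direction might fail through low power alone. I would approve the revised plan, with any directional claim conditional on simulations on these dogs' genotypes showing roughly 5% false positives and useful power both ways.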